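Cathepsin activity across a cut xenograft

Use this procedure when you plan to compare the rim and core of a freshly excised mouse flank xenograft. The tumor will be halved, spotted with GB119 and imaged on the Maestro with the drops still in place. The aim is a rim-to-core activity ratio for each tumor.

1. Scan untreated tissue and the stage, because both contribute background. Use 575–605 nm excitation and a 645 nm emission filter, collecting 630–850 nm every 10 nm.
2. Apply 2–3 µl drops of 10 µM probe. Record an intact reference from skin immediately after dosing and from a tube. Unreacted probe remains in the drops and could distort a ratio of total Cy5.
3. Record an activated reference from tumor at its peak, near 30 minutes. Its spectrum is shifted from intact probe, though support amounts to one example of unmeasured size.
4. Subtract autofluorescence from both references, then unmix intact probe, activated probe, tissue and stage. Calculate the ratio from activated signal alone, since activation is what you are comparing.
5. Give the other half probe plus 100-fold excess GB111-NH2, because suppression demonstrates enzyme dependence. Never take the intact reference here, as some probe may still activate.
6. Reanalyze rim, core, normal and inhibited sites without the intact component, because its benefit is unproven. If the answers nearly match, adopt one dye spectrum with baseline subtraction and the inhibitor control. If they differ, retain both components and that control.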